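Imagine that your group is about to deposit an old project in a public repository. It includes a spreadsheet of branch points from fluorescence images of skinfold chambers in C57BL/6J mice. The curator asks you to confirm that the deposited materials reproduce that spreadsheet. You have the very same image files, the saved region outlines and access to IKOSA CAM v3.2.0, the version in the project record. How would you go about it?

Run the same version of the tool again on exactly the same images and regions. That rerun is the whole test, and your care should go into keeping its inputs unchanged.

Some of you will be itching to count by hand, and it is worth recalling when that instinct serves you. This tool learned from chick membrane and fundus photographs. On chamber fluorescence images it can report up to about ten times as many branch points as a person, even when the lengths are close and the overlay looks nearly right. If you wanted to say how branched these networks are, you would inspect the widest vessels and have one person count under a fixed rule.

But listen to what the curator asked. Do these materials produce this spreadsheet? Given the same images, regions and version, the tool returns identical numbers, however far those numbers lie from a manual count. A hand tracing would be a different measurement, so its disagreement would tell you nothing about whether the archive reproduces.

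So, first, match each image file to its row in the spreadsheet. Use the originals, without cropping, resizing or adjusting the contrast. Second, load the saved outlines, since redrawing them would change the area being analysed. Third, confirm the software version and restore any recorded settings. Fourth, run the analysis and export the counts. Fifth, compare old and new values row by row, because matching averages could conceal swapped rows. You should expect exact agreement, and a discrepancy sends you back to look for a changed file, outline or setting.

Finally, write down the version and inputs you used, and store the new export beside the old one. Once the rows match, tell the curator that the archived analysis is reproduced, and go ahead with the deposit.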